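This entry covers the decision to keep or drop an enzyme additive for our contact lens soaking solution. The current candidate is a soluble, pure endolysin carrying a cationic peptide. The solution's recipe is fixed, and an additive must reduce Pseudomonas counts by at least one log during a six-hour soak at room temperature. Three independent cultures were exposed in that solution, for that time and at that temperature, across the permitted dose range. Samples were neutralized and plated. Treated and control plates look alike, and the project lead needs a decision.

Score the plates as usual, and drop the candidate for this product if it misses the target. A negative result misleads when one convenient screening buffer stands in for all the conditions in which a fusion might be used, because killing can change by several logs with buffer identity, pH and exposure time. Here the test liquid is the product itself, and its recipe and soak time are fixed. Finding activity in another buffer would not change the decision.

1. Confirm that each control received the same volume of enzyme storage buffer as its treated sample, and that this volume was small. The tubes should differ only in enzyme and should still represent the product.
2. Compare the six-hour controls with the starting counts. The additive can be judged only if enough cells survive without it.
3. Convert colonies to CFU/mL by multiplying by the dilution factor and dividing by the volume plated in mL. Include the neutralization step, since it also dilutes the sample.
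4. Calculate log10(control CFU/treated CFU) for each culture and dose. Using the six-hour control avoids crediting the enzyme with losses caused by the solution.
5. Compare every dose with the one-log requirement, since the highest concentration is not always the most effective. Check that the three cultures agree, so that the decision does not rest on one preparation of cells.
6. If no dose qualifies, reject the additive and move to the next candidate. No further buffer screening is needed, because the assay has already reproduced the intended use.
7. Record the formulation, strain, doses, temperature and contact time with the verdict. State that the enzyme failed the requirement for this soaking solution, so that later readers do not mistake the entry for a claim that it is inactive everywhere.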